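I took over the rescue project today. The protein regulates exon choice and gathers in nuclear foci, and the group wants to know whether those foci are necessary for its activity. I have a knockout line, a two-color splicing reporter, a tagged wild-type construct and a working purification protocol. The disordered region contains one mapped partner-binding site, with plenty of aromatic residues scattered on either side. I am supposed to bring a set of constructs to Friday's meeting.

My first thought was to replace every aromatic outside the binding site. But an unmapped residue can still have a job, and I would blame its loss on the missing foci. TDP43 is the warning here. Even with its conserved helix intact, losing two flanking tryptophans impairs exon skipping, and droplets can form without them. Changing only its phenylalanines to serine prevents condensation and leaves splicing largely intact. So I need the smallest substitution that works, and I must find the right residue type for our protein.

1. I will count phenylalanines, tyrosines and tryptophans separately, excluding the binding site, and change the most abundant type to serine. I will widen that only if condensation persists.

2. I will mutate the rarer types in separate constructs. Any variant that condenses but loses activity points to another role for those residues.

3. I will compare foci across matched nuclear concentrations. If they are too small to score, I can screen with a fluorescent protein in place of the RNA-binding domains.

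4. I will confirm with purified full-length protein up to and above its physiological concentration, with and without RNA, since RNA can restore some condensation.

5. I will divide each cell's skipping-dependent signal by its constitutive signal and plot the ratio against tagged protein abundance. Wild type, a disordered-domain deletion and an RNA-binding deletion will calibrate partial defects.

6. I will check endogenous targets in stable lines near physiological expression, because they can give a different verdict from a reporter.

If one noncondensing mutant works, that argues against a requirement, whatever broader mutants do. If all fail, the question stays open. Even a good rescue would not exclude submicroscopic assemblies, modest efficiency effects or roles in other cell types.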